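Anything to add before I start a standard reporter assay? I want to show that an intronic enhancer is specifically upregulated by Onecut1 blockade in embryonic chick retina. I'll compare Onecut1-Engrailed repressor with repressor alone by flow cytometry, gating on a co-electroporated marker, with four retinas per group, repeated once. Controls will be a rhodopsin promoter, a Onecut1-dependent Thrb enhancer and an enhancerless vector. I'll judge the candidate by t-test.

Best answer: Your controls cover things that should respond and something that is barely active, but nothing that is active and irrelevant. Whenever a treatment has wide effects, that last kind is what tells you how much change comes free. Without it, every control can behave perfectly while the conclusion is wrong.

Here rhodopsin can go up, Thrb down and the empty vector nowhere, while the fusion raises unrelated enhancers about 2- to 4-fold. The explanation may be nonspecific activation or extra differentiation. Either way, your t-test could certify that ordinary rise as a specific response.

Before starting, add an enhancer for an unrelated retinal cell type, for example bipolar cells. Keep the backbone the same, check for countable signal at harvest, and run it with both effectors in both experiments. Divide your candidate's fold change by this reference's. You can test that ratio as a reporter-by-effector interaction on log percentages, requiring its confidence interval to lie above 1. Claim specific upregulation only if the candidate rises significantly and clearly outdoes the reference both times.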